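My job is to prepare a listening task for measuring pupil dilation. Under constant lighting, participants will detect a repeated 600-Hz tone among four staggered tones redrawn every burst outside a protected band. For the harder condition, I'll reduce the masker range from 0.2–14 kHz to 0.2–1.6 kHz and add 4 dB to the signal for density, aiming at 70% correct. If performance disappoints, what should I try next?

Stray brightness changes would normally top my list, but the lighting is fixed. More relevant is that I'm compensating in energy for a change in how much the distractors resemble the target. When hearing something depends on separating it from an unpredictable background, close neighbours can do disproportionate harm, probably through confusion. My low tones could leave people guessing, and if they gave up, I might read small pupil responses as easy listening.

So I'd turn to signal level before offering more practice. A three-octave range around the signal can cost about 20 dB, making the masker as effective as on-frequency tones. That is only a planning value. I'll measure each person's threshold with the same tone count, level and timing within a third of an octave of 600 Hz, start a narrow-range staircase above it, and interleave broadband tracks. Each condition's signal level will then come from its own measured 70% point.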